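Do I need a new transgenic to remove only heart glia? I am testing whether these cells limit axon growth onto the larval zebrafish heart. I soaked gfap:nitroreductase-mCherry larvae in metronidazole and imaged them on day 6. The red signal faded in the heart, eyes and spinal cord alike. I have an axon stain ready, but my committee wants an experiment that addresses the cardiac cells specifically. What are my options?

Your present line may be enough, because the delivery route can provide selectivity that gfap lacks. Soaking exposes every labeled population. Putting metronidazole into the caudal vein can ablate heart glia with no detectable depletion in the retina.

Someone will object that a few nanoliters become far too dilute in a whole larva. That calculation assumes mixing has finished, whereas the heart lies directly downstream of the needle. Someone else will say that metronidazole crosses into the brain. It does, but killing requires a sufficient dose. First-pass exposure is the likely explanation, though it has not been measured.

Cross in a nuclear reporter, then inject drug or vehicle during days 3 to 5, trying different doses and one versus daily injections. On day 6, subtract background and compute 1 − treated mean / vehicle mean for cardiac and retinal mCherry. Choose the gentlest regimen that works in the heart.

Partial retinal loss remains possible on current evidence, so check your confidence interval and image the brain and cord. Back up your axon counts with controlled laser ablation.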